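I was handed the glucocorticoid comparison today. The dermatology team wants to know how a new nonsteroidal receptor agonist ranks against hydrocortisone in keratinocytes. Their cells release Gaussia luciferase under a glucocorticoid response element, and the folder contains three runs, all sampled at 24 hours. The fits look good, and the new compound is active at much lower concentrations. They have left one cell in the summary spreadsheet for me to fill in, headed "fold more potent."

I could divide the midpoints now, but that medium holds a whole day's output. If one agonist gets going slowly, its EC50 may still be sliding down after the other's has stopped. Three runs ending at the same hour would agree nicely and tell me nothing about that. I don't know whether it happens with this pair, so I need to check.

I'll try 8 and 24 hours on matched plates, spreading the doses to cover a hundredfold slide. If the early signal can't define both ends of the curve, I'll sample a little later. For each compound I'll divide the early EC50 by the late one, then compare the logs of those shifts across separate runs. A mismatch means adding times to see whether the ratio settles.

I also want an upstream view of onset. Receptor movement into the nucleus should serve, with each compound at its own 24-hour EC80.

The spreadsheet may need a column per time. For now, my entry will say "24 hours only; the gap may differ greatly at other times."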